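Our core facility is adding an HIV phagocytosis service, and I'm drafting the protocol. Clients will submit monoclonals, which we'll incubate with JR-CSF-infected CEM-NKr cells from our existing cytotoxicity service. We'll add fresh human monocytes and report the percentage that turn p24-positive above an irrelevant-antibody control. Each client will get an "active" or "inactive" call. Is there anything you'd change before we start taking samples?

Reports issued under this draft could call working antibodies inactive. Primary monocytes may show no measurable uptake of infected CEM-NKr cells under conditions where infected primary CD4+ T cells give a clear signal.

Other facilities' results won't settle it, as findings differ between labs. Before launch, run both targets with one monocyte batch, each with known active, irrelevant and no antibody. Approve a target only if the active antibody clearly exceeds the irrelevant control. If you can't fit in that validation, write primary CD4+ T cells into the protocol.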